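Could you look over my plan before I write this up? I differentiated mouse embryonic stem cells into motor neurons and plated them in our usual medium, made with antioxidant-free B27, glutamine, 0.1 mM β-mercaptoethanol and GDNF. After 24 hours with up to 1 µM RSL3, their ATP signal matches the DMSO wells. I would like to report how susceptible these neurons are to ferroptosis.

Calling these neurons resistant could credit them with protection that comes from the medium. β-Mercaptoethanol (BME) can mask RSL3 killing even with antioxidant-free B27, although RSL3 inhibits GPX4 downstream of cysteine supply.

Split one differentiation into wells with and without BME. Wash it out of the latter, omit it from their drug dilutions, and check that DMSO controls stay healthy. Titrate RSL3 for 24 hours, normalize within each medium, and judge susceptibility from the BME-free curve, confirming rescue with 1 µM ferrostatin-1. Findings differ between labs, so let this comparison decide for your cells.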